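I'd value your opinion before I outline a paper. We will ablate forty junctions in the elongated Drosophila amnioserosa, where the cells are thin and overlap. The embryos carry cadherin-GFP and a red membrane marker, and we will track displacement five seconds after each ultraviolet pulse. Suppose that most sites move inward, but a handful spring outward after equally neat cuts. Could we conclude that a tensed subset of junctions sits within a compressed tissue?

You would be defining a class of junction solely by its response to an injury that you can only partly see. Where part of the damage goes unrecorded, differences in what was destroyed can pass for differences that were there beforehand. A cut that looks neat in the imaged channels doesn't exclude this.

Both of your labels outline cells, and neither directly shows damage to a nucleus. Amnioserosa nuclei often reach beneath junctions, including those of adjacent cells, and hitting one is associated with outward movement. This is a correlation with no known mechanism, but it fits your supposed result. You would risk understating compression and describing a population of junctions that doesn't exist.

So you could only report the outward cases as unexplained and possibly artefactual. To do better, replace the membrane marker with histone-RFP. Collect a stack down through the nuclei immediately before firing, and deliberately cut over a nucleus in some embryos and away from all nuclei in others, taking the clearance from pilot cuts. Reimage the nuclei, have hits scored by someone who hasn't seen the movement, and tabulate direction against hits. Consider a tensed subset only if outward movement persists where the nuclei are intact.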